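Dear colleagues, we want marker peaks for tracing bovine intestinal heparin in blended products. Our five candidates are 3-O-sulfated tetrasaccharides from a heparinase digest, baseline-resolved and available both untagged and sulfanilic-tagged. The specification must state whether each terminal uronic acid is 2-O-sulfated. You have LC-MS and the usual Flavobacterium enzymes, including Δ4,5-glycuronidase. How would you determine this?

Overlapping peaks would be most people's concern, but your baseline separation takes care of that.

What I would ask of any method is whether its signal needs more than the property being tested. If so, samples can have the property and still be rejected. A repaired relative of the protease cathepsin B, for instance, can cut proteins yet fail to take up the standard activity probe, possibly because its binding site differs.

Glycuronidase presents that risk. It is blocked by 2-O-sulfate, but reveals a free 2-OH only if it also accepts the rest of the molecule. Relying on it could write nonexistent sulfates into your specification.

In fact, it often leaves 3-O-sulfated tetrasaccharides intact when that position is free. Its preference for an adjacent 6-O-sulfate, relatively scarce in bovine intestinal heparin, probably explains some failures.

We would therefore use Δ4,5 2-O-sulfatase. Please send 100 µL of tagged material, which we will dilute three- to fivefold in 5 mM sodium phosphate, pH 7.0, and incubate with 20 milliunits for 24 hours at room temperature. Include extra for an untreated control. Conversion to a differently retained product 79.96 Da lighter indicates 2-O-sulfation. Send the untagged compounds too, so that we can check against references for the accompanying 2 nm downward shift in the maximum near 232 nm. We will mark disagreements tentative.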